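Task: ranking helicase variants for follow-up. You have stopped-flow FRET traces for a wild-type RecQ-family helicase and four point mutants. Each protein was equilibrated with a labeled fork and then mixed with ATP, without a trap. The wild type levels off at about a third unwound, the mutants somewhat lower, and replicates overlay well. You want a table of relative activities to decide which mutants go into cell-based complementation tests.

A table built from these traces could rank the proteins by how well they tolerate the starting procedure. Loading a helicase onto DNA before it meets ATP can roughly halve its plateau, however clean the replicates, and mutants need not be affected equally.

Before ranking, run every protein in both mixing orders:

1. Incubate enzyme with DNA for five minutes, then start with ATP.
2. Incubate enzyme with ATP and magnesium for five minutes, then start with DNA. Keep temperature and final concentrations identical.
3. Fit F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], omitting the second term if one suffices. Compare A1 + A2 and the rates.
4. Confirm that an ATPase-dead control shows no gain.

Tabulate the orders separately as multiple-turnover yields on this fork. If a mutant's defect vanishes in one order, describe that defect as conditional. The effect is established for only one helicase, so your orders may agree. If so, check reannealing, inactivation and ATP depletion before finalizing the ranking.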